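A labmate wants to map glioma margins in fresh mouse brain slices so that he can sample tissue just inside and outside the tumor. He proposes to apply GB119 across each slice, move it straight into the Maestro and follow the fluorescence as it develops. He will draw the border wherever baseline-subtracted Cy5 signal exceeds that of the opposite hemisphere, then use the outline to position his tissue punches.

His outline could partly follow pooled probe, because nothing removes intact GB119 before imaging. On flank tumor, the activated form is spectrally shifted from the intact form, although the evidence stops at one example that was never quantified. He should check for that difference in his slices.

I recommend recording intact probe in a tube and on skin immediately after application, and activated probe on tumor near its 30-minute peak. He should subtract autofluorescence from these references, unmix them with untreated brain and stage spectra, and draw borders on the activated map only. This approach does distinguish tumor from normal tissue in excised mouse brain. Whether it does so better than one dye spectrum remains open.

An adjacent tumor slice should receive probe plus a 100-fold excess of GB111-NH2 to confirm enzyme dependence. It cannot double as the intact reference, because some activation may persist.

Before punching, he should map tumor, normal and inhibited tissue with and without the intact component. If readings and borders hardly move, his simpler analysis plus the inhibitor control will do. If they move, he should punch from the activated map.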